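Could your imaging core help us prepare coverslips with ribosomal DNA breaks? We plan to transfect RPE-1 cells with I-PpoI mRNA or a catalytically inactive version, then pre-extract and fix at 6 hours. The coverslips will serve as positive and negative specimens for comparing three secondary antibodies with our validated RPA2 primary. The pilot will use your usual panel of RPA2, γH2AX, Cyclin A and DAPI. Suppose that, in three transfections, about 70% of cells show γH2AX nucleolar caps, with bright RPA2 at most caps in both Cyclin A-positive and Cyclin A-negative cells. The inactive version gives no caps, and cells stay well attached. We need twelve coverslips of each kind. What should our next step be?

These coverslips need to provide a bright, recognizable RPA2 signal in one specimen and its absence in the other. Your pilot gives caps in about 70% of cells, RPA2 at most caps, a clean inactive control and good attachment across three transfections. The question is whether anything could make that contrast misleading.

The RPA2 in Cyclin A-negative cells might make you pause, because extensive resection is usually associated with S and G2. But pre-extraction removes soluble Cyclin A along with unbound RPA, so a negative cell need not be in G1. Persistent cutting within ribosomal repeats may also permit resection outside the usual window. Neither explanation changes how a secondary antibody binds your primary, so we need not settle it.

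Could bright γH2AX be leaking into the RPA2 channel, or attracting the wrong secondary? Either would mimic RPA2 at caps. However, this is an established panel with a validated primary, and RPA is expected at these breaks, so there is little reason to suspect it.

Transfection itself can stress cells, but the inactive mRNA shares that burden and gives no caps. The same control argues against detergent or fixative creating the pattern. Detergent can also loosen cells, but yours stay attached. Some control cells may retain ordinary replication foci, which should be easy to distinguish from caps at the nucleolar rim.

That leaves the staining panel itself. Its RPA2 secondary would occupy the sites your three candidates need to bind, and its other primaries could offer them unintended targets. The comparison specimens should therefore come from the same preparation without having received the pilot stain. Twelve of each kind gives you four positive and four negative coverslips per secondary.

I would go ahead and prepare the twelve active and twelve inactive coverslips now, using the same transfection, pre-extraction and six-hour fixation. Keep them unstained until the comparison, then apply the RPA2 primary identically across the set. I am confident they will serve as positive and negative specimens, and I see no need for a cell-cycle investigation first.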